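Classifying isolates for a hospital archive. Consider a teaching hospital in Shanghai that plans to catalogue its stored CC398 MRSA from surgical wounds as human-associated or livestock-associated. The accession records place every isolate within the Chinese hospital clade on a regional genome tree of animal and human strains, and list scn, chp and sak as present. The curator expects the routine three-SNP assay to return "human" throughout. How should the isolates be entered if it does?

Accept the human calls and catalogue the isolates as human-associated. The assay's answer is correct for the Chinese hospital MRSA clade, and the records show that these isolates belong to it.

A human call causes trouble when it is the only evidence of source. The three SNPs identify the classic livestock branch and give one label to everything else. In China, that remainder includes a mostly animal regional clade, whose members lack a complete immune evasion cluster. An unplaced isolate with a human call could belong to either group, and needs a regional tree and a gene screen before it is given a host association.

Here the accession records settle the matter. The isolates lie in the hospital clade, and they carry the complete cluster characteristic of it. Whether the regional clade owes its distribution to adaptation, ancestry or sampling makes no difference to their classification.

The work therefore follows the ordinary routine.

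1. Match each vial's identifier to its accession record.
2. Subculture the isolate, check its purity and extract DNA.
3. Run the three SNP reactions alongside a control of each type and a blank.
4. Repeat any failed or ambiguous reaction. If a vial unexpectedly gives the livestock pattern, check for a labelling error or mixed culture before entering it.
5. Record each concordant isolate as "CC398 MRSA, human-associated, Chinese hospital clade", with the SNP result and a link to its genome record.
6. Add the ward, collection date and susceptibility profile, and return the stock to the freezer.

There is no need to collect farm isolates, build another tree or order a separate tet(L) test, since the question those steps would address has been answered. Once the controls pass and the identifiers agree, the curator should sign off the entries as human-associated.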